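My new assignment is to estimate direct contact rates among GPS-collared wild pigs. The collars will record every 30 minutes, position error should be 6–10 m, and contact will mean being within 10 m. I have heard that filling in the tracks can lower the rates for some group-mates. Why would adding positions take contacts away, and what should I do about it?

The effect itself is established, though I can't assume it holds in every population. Where it occurs in pigs, more pairs show contact after interpolation, yet falling rates are about as common as rising ones.

The cause is less settled. Most likely, errors in the predicted positions put interacting pigs too far apart, but that hasn't been demonstrated in the field. Scoring could contribute too, for example if raw contacts are allowed a one-minute gap and predicted ones none. Some raw contacts may also be false, given how close the error is to my threshold. I need a procedure that doesn't presume the answer.

First I'll calculate and keep the raw rates. Then I'll fit a continuous-time correlated random walk to each pig and predict its location every minute, because I still want the meetings between fixes. Each half-hour gets a 1 if any predicted minute shows contact, and a 0 otherwise. Going pair by pair, I'll tally which are gained, lost, higher or lower. A total alone could hide the declines.

If any rates fall, I'll pick a few affected pairs with many contacts and rescore them with the same fixes, timestamps, threshold, time tolerance and daily denominator on both sides. For every raw contact, I'll ask whether any predicted minute in that window is also a contact.

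If nearly all survive, the shortfall came from scoring or aggregation, and I'll use the consistently scored interpolated rates. If many disappear and the fitted positions have moved apart, the fit is removing them. I could then experiment with forcing the tracks through the fixes, although that may not help and would reinstate any spurious contacts.

Nobody knows which rate is closer to the truth for cohesive groups. Wherever losses outlast identical scoring, I'll report both, whatever forcing does to the gap.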